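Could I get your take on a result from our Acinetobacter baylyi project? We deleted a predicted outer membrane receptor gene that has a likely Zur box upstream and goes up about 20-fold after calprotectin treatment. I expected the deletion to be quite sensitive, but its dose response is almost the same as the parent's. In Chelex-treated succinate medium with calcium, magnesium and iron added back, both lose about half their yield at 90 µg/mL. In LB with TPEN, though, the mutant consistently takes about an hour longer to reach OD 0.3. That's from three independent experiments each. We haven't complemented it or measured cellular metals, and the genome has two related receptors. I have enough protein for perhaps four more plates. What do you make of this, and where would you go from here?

My best guess is that the receptor contributes to zinc uptake, but its relatives or porins cover for its loss. Your medium may also hide the defect: calprotectin binds manganese too, and with none restored, both strains may be manganese starved. Strong induction shows that cells sense starvation, without implying that they need this gene. The TPEN delay is promising, but you are comparing timing in one assay with yield in the other, so calprotectin could be causing a delay you missed.

I would save the protein and work in this order:

- Reanalyze any calprotectin time courses for lag and growth rate.
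- Complement the deletion and repeat the TPEN assay with matched inocula and a vehicle control. A similar delay without TPEN would indicate a general growth defect.
- Check the related receptors for Zur boxes and induction, then build double and triple mutants by natural transformation. Screen them with TPEN in your succinate medium.
- Measure cellular zinc, iron and manganese by ICP-MS if the phenotype holds, since zinc rescue alone could just reflect neutralized TPEN.

Then use one plate to compare the parent, single mutant and most sensitive combination at about 0, 45, 90 and 180 µg/mL, using zinc-limited precultures and continuous readings. Add 25 µM MnCl₂ and no zinc, so that zinc is the limiting metal. This does not help in every system, so check manganese tolerance first and run a series without it alongside. Spend the other three plates on independent replicates in the best condition, including complemented and zinc-supplemented controls.

If even the triple mutant matches the parent at inhibitory doses with manganese supplied, these receptors are probably dispensable against calprotectin under these conditions.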